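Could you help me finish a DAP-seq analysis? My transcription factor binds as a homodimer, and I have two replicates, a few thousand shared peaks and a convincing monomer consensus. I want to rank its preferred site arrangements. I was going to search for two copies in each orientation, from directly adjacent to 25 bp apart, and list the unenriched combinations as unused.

Keep that search for well-separated halves. At gaps near 0–1 bp, one half can prefer different bases, so your top arrangement could look unused.

Before excluding tight sites, learn complete dimer matrices from long-insert, high-throughput SELEX on full-length protein, without imposing the consensus on either half. Check their enrichment in real versus shuffled peaks. Where one half looks different, change its informative bases in the matrix and scan again. A steep fall in matches shows that it contributes. Few such cases are well established, so test this protein directly.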